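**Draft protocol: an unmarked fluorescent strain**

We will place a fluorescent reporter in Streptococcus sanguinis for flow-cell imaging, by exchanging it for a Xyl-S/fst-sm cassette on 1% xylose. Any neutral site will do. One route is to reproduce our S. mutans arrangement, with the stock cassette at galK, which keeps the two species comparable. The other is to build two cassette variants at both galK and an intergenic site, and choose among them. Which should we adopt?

**Comments**

The first route copies a design into a new organism and expects its behaviour to follow. A conditional growth block depends on being weak enough uninduced and strong enough induced, and either a new host or a new chromosomal position can upset this.

In this protocol, weak selection would bury reporter recombinants among nonfluorescent parents, and the reporter construct would probably get the blame. The site is also a concern, because galK in S. sanguinis can defeat cassettes that work elsewhere in its chromosome.

Take the second route. "Stock cassette" leaves out a decisive detail: XylR(A7S) and XylR(A7T), equivalent in S. mutans, give roughly 50-fold and 1,000-fold selection in S. sanguinis. In S. gordonii, A7S essentially fails while A7T still reaches about 1,000-fold. These are starting estimates, and their cause is unknown.

1. Sequence both cassettes, making sure that one carries A7T.
2. Insert each at both sites in the imaging strain.
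3. Count several clones of each with and without xylose, expecting that some combinations may not select at all.
4. Introduce the reporter into a clone with normal uninduced growth and at least a 1,000-fold reduction.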